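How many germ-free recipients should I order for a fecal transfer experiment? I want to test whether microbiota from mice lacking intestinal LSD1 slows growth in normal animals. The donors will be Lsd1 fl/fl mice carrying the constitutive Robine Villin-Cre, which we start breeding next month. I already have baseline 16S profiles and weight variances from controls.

Settle the donors before sizing the transfer. Your driver can spare up to about two-fifths of the epithelium, which apparently keeps mice healthy and could mask microbiota changes. Extra recipients cannot fix that. Use JAX 021504, with which complete loss produces diarrhea and reduced weight gain. Reports differ between laboratories, so verify it in several knockouts first. Stain LSD1 in Swiss rolls of every intestinal segment, confirm stromal signal, and divide positive crypts by those examined. Breed the donor cohort only if each mouse scores essentially zero throughout.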